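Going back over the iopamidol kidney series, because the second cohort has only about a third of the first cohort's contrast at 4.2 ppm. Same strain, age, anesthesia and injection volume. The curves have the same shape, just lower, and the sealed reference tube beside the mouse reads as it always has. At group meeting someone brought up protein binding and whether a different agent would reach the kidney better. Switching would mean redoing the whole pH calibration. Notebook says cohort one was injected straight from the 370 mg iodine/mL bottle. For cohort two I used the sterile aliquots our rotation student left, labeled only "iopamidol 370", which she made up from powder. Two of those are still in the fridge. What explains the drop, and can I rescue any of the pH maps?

The aliquots were most likely made to 370 mg of iopamidol per mL, whereas the bottle's 370 mg of iodine corresponds to 755 mg of iopamidol. That would give cohort two about half the dose. It doesn't fully explain a third, so check whether she also added powder to a full volume of water or filtered out undissolved material. Protein binding is minimal and shouldn't differ between cohorts, so keep your agent.

Ask for her calculation, then compare an aliquot with the bottle by UV absorbance near 242 nm, diluting both about 50,000-fold, or by proton NMR with an internal standard. Look for crystals first, and save the second aliquot. If the concentrations match, check injection records for tail vein leakage or different scan timing.

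Many of the pH maps should be recoverable, because the ratio of the 4.2 and 5.5 ppm effects is largely independent of concentration. Noise is the limitation, especially at 5.5 ppm. Keep voxels where both peaks exceed about three times the baseline noise, and where too few survive, average B0-corrected spectra over cortex and medulla before taking the ratio. Process both cohorts identically, and check your calibration with a phantom at the lower concentration.

Report the dose difference if confirmed, since osmotic load can affect kidney physiology, and use the commercial bottle for the remaining mice.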